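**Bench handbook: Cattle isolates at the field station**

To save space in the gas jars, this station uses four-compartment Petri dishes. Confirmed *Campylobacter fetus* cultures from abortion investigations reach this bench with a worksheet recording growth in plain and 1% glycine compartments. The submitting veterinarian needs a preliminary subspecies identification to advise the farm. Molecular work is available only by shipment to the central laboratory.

1. Treat growth in the 1% compartment as leaving the subspecies open. *Venerealis* can grow at up to 1.1%, so naming *fetus* now could conceal venereal disease.
2. Fill separate compartments with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine agar, using two dishes per set. These suggested levels are unvalidated but bracket the limit. Calculate w/v with blood included, because slight dilution can change the call.
3. Inoculate two sets at McFarland 1 and incubate microaerobically for about 72 hours at 36–37°C. Fixed conditions keep endpoints comparable.
4. Run genetically identified *fetus*, classical *venerealis* and intermedius alongside, since the limit has had little independent checking. Accept the batch if all grow without glycine and *fetus* alone exceeds 1.1%.
5. **Require clear growth above 1.1% before recording presumptive *fetus*.** H2S and selenite must also be positive, but cannot decide the matter because intermedius shares both traits.
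6. For lower endpoints, record presumptive intermedius if both reactions are positive, or classical *venerealis* if both are negative.
7. Ship those isolates, unclear cases and certification cases for genotyping, because biochemical identifications are sometimes wrong.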